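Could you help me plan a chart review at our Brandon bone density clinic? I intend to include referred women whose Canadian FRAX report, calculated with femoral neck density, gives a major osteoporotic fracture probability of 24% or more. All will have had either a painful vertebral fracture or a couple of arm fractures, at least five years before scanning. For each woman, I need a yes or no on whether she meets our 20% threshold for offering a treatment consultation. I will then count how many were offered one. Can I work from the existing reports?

FRAX stores fracture history as a single yes or no, so one broken wrist, a vertebral fracture and several separate breaks all enter the calculation identically. That is probably why it runs low for Manitoba referral patients with clinical vertebral or multiple fractures more than two years old. When the size of their risk matters, we multiply major osteoporotic probability by 1.3 for either history, and hip probability by 1.7 for at least two fractures. A hip fracture itself attracts no multiplier.

Your women have the relevant histories, but every one will already score at least 24%, and you only need to know whether she reaches 20%. The correction moves scores upward. Your lowest possible score would go from 24% to about 31%, which gives the same answer. Whatever causes the underestimate, it cannot change a classification in your review, so the existing reports will serve.

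Here is how I would proceed.

1. Fix the review period and retrieve all reports that meet your inclusion rule, keeping one index report per woman.
2. Verify that each used the Canadian model, included femoral neck density and had previous fracture marked yes. This is ordinary checking for entry errors.
3. Record the printed probability and label it as the standard FRAX output.
4. Mark each included woman as meeting the 20% threshold. You do not need to reconstruct an exact fracture count to do this.
5. Search her chart for a consultation offer within a time window chosen in advance. Record declined offers as offers, and note missing documentation separately.
6. Divide the number offered a consultation by the number included, and give a confidence interval. Describe the result as applying to women with reported scores of 24% or more.

Go ahead with the reports as printed, and spend your chart time establishing who received an offer.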